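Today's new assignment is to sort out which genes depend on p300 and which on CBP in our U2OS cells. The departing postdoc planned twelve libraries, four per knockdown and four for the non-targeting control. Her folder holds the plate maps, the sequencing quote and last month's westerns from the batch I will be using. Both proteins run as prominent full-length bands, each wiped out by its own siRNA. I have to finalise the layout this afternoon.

Giving each enzyme an equal share only makes sense if each is there to be removed. Cancer lines sometimes lack a chromatin regulator that everyone takes for granted. The case I remember is NSD1 in HepG2, whose message sits at about 1% of TBP or lower despite published phenotypes. A knockdown there would probably yield a gene list made of off-target changes and noise, which is why I want evidence from the actual stock before committing libraries.

Her westerns are that evidence. They come from my batch, the sizes are right, and the loss with siRNA identifies the bands. I have no reason to delay or redesign.

I will keep her three groups and transfect on four separate days, with every group represented each day at the same siRNA dose. At harvest I will save protein to confirm depletion and compare H3K27ac with total H3. Then I will test each knockdown against control, with day in the model, and follow up the important genes using different siRNAs. The booking can go in today.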